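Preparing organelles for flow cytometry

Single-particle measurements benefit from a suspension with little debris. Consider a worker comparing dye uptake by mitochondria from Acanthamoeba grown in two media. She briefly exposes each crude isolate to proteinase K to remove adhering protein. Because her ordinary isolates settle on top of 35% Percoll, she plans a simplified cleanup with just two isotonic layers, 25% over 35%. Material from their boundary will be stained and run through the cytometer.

This gradient needs a third, denser layer. After proteolysis, intact mitochondria can pass through 35% Percoll, leaving the intended collection point depleted. The favored explanation is that fragments of lighter organelles, tethered by proteins, normally hold them up. A familiar banding position may thus be partly a property of the contaminants.

Combine equal volumes of stock Percoll and double-strength buffer to give 50% Percoll in 0.28 M sucrose, and make the lighter solutions by dilution with isotonic buffer. Layer 2 mL of 50%, 2 mL of 35% and 4 mL of 25%. Their densities are only about 1.10, 1.08 and 1.07 g/mL, which explains how a slight change moves particles a full step.

Load the quenched, washed digest, and spin it opposite an undigested sample for an hour at about 42,000 g and 4 °C in swinging buckets. Look for the treated organelles on the 50% cushion. Since this behavior is not established across strains or growth conditions, test both boundaries for organelle markers for each medium, and verify integrity by protease protection before staining.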